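When does identical treatment make a comparison unfair? Lung cells derived from stem cells lose identity markers if given the supporting fibroblasts and long culture period that primary lung cells require. Matching the conditions therefore makes the two seem less alike than they can be.

In photochemistry, a DMSO-rich solvent keeps greasy iridium catalysts dissolved but accelerates the decay of illuminated deazaflavin, which then appears less active than it is in water. In both examples, conditions fitted to one candidate are imposed on another.

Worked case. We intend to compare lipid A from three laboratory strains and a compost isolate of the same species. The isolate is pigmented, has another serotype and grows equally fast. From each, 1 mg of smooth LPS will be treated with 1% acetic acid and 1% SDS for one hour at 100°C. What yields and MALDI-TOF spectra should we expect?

An outsider is joining a procedure established on others, and will underperform if its requirements lie far from theirs. The isolate corresponds to the derived cells or deazaflavin, although the danger here is too little reaction. It may cleave normally. If it resists, expect a low yield and a possibly unrepresentative spectrum that still looks clean.

Resistance, probably arising in the LPS core, can raise the necessary acid, SDS and time about fourfold. Test a small portion of every new strain beside a known cleaver. On a silver-stained gel, its O-antigen ladder should be fainter than that of tenfold-diluted untreated LPS. Failing that, take hourly aliquots for four hours at 2% acid and SDS, then at 4% if required. Adopt the mildest conditions that remove the ladder, leaving the other strains on the standard treatment. Corroborate the spectrum with independently prepared LPS hydrolysed in 1 M acetic acid.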